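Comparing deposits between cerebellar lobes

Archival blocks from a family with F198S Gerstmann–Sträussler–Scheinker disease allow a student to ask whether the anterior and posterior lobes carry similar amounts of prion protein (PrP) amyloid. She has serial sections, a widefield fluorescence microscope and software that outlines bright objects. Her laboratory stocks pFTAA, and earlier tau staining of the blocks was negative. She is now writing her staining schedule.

Use thioflavin S for this measurement, and confirm each core with a mid-region PrP antibody on the next section. Add an amyloid-β (Aβ) immunostain for every family member. Because thioflavin S also stains Aβ, consult both antibodies to cut Aβ rims out of the outlines. For each lobe, divide confirmed core area by sampled tissue area and multiply by 100.

The stocked dye is risky because oligothiophenes do not reveal every amyloid. With pFTAA or HS-84, an F198S cerebellar core may appear as a dark hole inside a glowing ring. The software would keep the ring, which is probably Aβ, and discard the PrP amyloid. Negative tau staining eliminates only one competing source of fluorescence. PrP antibody area alone is also unsuitable, as it includes diffuse deposits.

These dyes do label A117V neocortical plaques, and the evidence for their failure in F198S is slender. The student can pilot pFTAA on adjoining sections, with a known positive control and no formic acid retrieval on dye slides. She should adopt it only if the independently identified cores fluoresce.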